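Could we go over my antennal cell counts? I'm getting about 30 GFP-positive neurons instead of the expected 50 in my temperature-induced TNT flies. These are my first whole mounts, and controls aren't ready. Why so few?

With first whole mounts, my best bet is undercounting deep or dim cells. Real loss is possible too: TNT can damage olfactory axons, especially in young adults or with warmer induction, though that needn't mean the cell bodies are gone.

Check your existing stacks first. If cells fade with depth, suspect imaging or antibody penetration. Image the entire third segment at 1 µm steps or less, and mark cells through the slices in Fiji's Cell Counter, since projections merge neighbors. For better staining, nick the cuticle, use 0.3% Triton, and give anti-GFP about 48 hours at 4°C. Mounting between two coverslips lets you image both sides.

If cells are faint throughout, induction may be incomplete, since GAL80ts also suppresses UAS-GFP. Compare two, five and ten days at your current temperature. Rising counts suggest slow induction, whereas falling counts with beaded axons or debris in the antennal lobe suggest degeneration. In that case, use the mildest induction that blocks output. As a starting point, age adults about eight days at 17°C, then give four days at 27.5°C and confirm the block.

While controls are coming, stain any available flies carrying the same driver and GFP without TNT. Getting 30 there too points to technique or the reference number, so check that the 50 came from the same driver and sex. Getting 50 points to induction or TNT. Before concluding that cells died, count blind against equally warmed, age-matched inactive TNT flies, ideally with a nuclear reporter.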